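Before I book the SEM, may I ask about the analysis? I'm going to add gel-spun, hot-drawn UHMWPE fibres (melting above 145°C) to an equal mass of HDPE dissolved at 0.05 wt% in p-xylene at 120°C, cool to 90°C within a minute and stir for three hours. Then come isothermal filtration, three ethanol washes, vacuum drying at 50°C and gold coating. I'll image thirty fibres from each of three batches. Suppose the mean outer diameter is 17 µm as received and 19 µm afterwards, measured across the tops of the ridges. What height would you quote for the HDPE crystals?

Subtracting diameters assumes that the fibre core stays unchanged. If the height proved wrong despite consistent batches, the unseen step would be the hot xylene, which the as-received fibres never experience. Swelling would need to leave a permanent 25% increase in cross-section to explain the whole change. That is unlikely for highly crystalline, drawn fibres exposed briefly to 120°C, held at 90°C and then dried. Slight surface etching is possible, but micrometre-scale ridges are much more readily explained by HDPE growth. Fibres treated with solvent alone would check this cheaply.

The supply of polymer is also sufficient. Even a solid shell from 17 to 19 µm would need only about a quarter of the HDPE added, and separated ridges need less.

Gold adds thickness too, but roughly 10 nm per side is only about 1% of the apparent height, and it cancels if both sets are coated alike.

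The height to quote is therefore (19 − 17)/2, or about 1 µm, since the ridges contribute on both sides. It should be described as the mean radial height of the dried ridge tops, with uncertainty carried through from both diameter measurements.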